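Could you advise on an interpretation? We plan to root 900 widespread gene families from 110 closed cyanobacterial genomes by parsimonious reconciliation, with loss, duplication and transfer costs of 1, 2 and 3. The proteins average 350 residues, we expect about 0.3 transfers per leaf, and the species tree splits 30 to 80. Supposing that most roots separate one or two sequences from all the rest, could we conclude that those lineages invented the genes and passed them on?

Most people would ask whether assembly gaps are posing as gene losses, but your genomes are closed.

I would look instead at how the answer gets chosen. You are picking the cheapest history, using a kind of event that can account for almost any disagreement. When such an event is cheap or needed everywhere, wrong answers probably fit about as well as the right one, although that explanation is untested.

Your all-purpose event is transfer, and the competing answers are root positions. Heavy transfer is known to push reconciliation roots toward the tips and their accuracy toward random. You should therefore expect those lopsided trees wherever the genes arose, and you could end up crediting hundreds of inventions to arbitrary lineages.

Raising the costs to 1/2/5 improves rooting even when transfer is frequent, but it won't rescue families like yours. Root every tree by minimal ancestor deviation (MAD), which uses branch lengths and is barely affected by transfer or reconstruction error. Then reconcile those rooted trees and count transfers per leaf. Use reconciliation rooting, at 1/2/5, only up to roughly 0.05, or 0.1 for nearly error-free trees, and keep the MAD root elsewhere. As an indirect check, divide the size of each smaller root clade by that of the larger. If transfers rarely cross your deepest split, the values should lie around your species tree's 0.38.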